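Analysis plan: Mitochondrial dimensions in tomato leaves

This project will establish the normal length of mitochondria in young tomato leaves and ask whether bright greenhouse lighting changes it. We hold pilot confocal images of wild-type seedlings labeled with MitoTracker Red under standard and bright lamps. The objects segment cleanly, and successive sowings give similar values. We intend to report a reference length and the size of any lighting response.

The reference length will come from unstained reporter plants. In Arabidopsis, MitoTracker Red can yield larger, more elongated profiles than encoded markers, and consistent sowings cannot reveal a distortion they all contain. Little evidence exists on its magnitude or its relevance to tomato, so we will measure it ourselves.

1. We will image dye-free seedlings stably expressing matrix-targeted GFP. Because reporters can themselves affect morphology, an outer membrane marker will be used to confirm key findings. Any mutants added later will receive the reporter by crossing.

2. Comparisons will match cell layer and light history, apart from the intended lamp treatment. Epidermis and mesophyll will be analyzed separately, since in Arabidopsis high light elongates epidermal mitochondria within hours while mesophyll mitochondria stay rounded.

3. Reporter seedlings will be randomized to staining or mock staining, with the same solvent, incubation, rinses and time under the coverslip.

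4. Both groups will be segmented in the GFP channel using fixed settings. We will average seedling median lengths within groups and calculate percentage bias as 100 × (stained / mock − 1). Bootstrapping seedlings will provide a 95% confidence interval. A positive bias would suggest physical elongation.

5. Within stained cells, we will compare red and green outlines. Larger red outlines would point to a labeling or imaging artifact. Agreement will not count as validation, because physical elongation affects both channels.

6. We will specify beforehand the smallest bias that would change our conclusions, and accept staining only if the interval excludes differences that large. If bias appears, we will lower concentration, shorten incubation and retest.

7. Unexpected shapes will be examined by electron microscopy of tissue never exposed to the dye, allowing for the way thin sections understate length.

8. Pilot values will be reported as stained lengths that may overestimate native length. They may demonstrate a strong lighting response, but its reported size will come from the reporter plants.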